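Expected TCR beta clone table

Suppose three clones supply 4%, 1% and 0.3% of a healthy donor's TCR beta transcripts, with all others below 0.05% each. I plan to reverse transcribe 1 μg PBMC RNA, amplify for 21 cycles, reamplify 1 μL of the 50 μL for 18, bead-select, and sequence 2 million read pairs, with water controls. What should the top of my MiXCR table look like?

The three clones should head the table in order, near their transcript shares. Random noise over 39 cycles could upset that if very few molecules entered either PCR. However, 1 μg of PBMC RNA should yield roughly 100,000 or more TCR beta cDNAs, giving even the 0.3% clone hundreds of templates and a relative sampling error of around 6%. After 21 cycles each template has thousands of copies or more, so transferring one fiftieth creates no bottleneck. Such noise cannot close gaps of threefold or greater. Expect roughly 4%, 1% and 0.3%, or about 80,000, 20,000 and 6,000 read pairs if nearly all are assigned, followed by a long tail at about 0.05% and below.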